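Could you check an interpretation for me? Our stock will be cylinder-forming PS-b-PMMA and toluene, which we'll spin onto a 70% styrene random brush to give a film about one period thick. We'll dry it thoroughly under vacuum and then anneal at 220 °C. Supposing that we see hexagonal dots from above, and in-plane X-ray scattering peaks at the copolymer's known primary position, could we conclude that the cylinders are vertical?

Your copolymer arrives with a large amount of a much smaller molecule, so it is fair to ask whether the brush will meet the material it was tuned for. Small additives that remain during ordering can change which arrangement a surface prefers. Heavy loadings of 1 kg/mol homopolymer make cylinders lie flat on this very brush, probably because the short chains gather at the substrate.

That requires the additive to be there during the anneal. Your only additive is toluene, which you will have removed, leaving neat copolymer. About 70% styrene is the established choice for standing its PMMA cylinders up, and both observations would agree with that. So yes, report them as vertical, and calculate the period from the primary peak as usual.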